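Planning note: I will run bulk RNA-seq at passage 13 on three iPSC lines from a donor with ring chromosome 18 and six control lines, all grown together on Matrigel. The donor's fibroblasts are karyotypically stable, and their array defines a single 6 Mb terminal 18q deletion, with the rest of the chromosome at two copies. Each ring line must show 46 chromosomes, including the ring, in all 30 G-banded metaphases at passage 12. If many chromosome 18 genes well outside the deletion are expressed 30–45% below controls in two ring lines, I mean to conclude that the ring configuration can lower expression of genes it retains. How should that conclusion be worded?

Lower bulk expression means fewer transcripts from the culture, whereas your conclusion concerns fewer transcripts per retained gene copy. The claim therefore depends on knowing copy number in the cells sequenced. A reduction of 30–45% is uncomfortably close to what a single copy would give, with partial compensation or some admixture of two-copy cells.

Outright ring loss is a poor explanation. Roughly 60–90% of cells would have to be monosomic, which is hard to reconcile with 30 of 30 ring-bearing metaphases one passage earlier, even though metaphases sample only dividing cells. Replacement of the ring by a duplicated normal homologue would also fail your screen, and would restore dosage anyway. Shared culture limits batch effects, while donor background or differentiation would not readily concentrate large decreases on chromosome 18 in only two of three lines.

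What the karyotype does not establish is the ring's content. Sister chromatid exchange can produce dicentric rings that break and reseal, losing or duplicating segments. The product still scores as a ring in a 46-chromosome cell, and ring banding is difficult enough that many megabases could go missing unnoticed, particularly if a duplication preserves the size. Your array describes the bulk fibroblasts before reprogramming, cloning and thirteen passages. It cannot exclude a rare founder variant or a later rearrangement, and either would fit lines from one donor behaving differently. The supposedly retained genes might simply be absent from those rings.

Write: “Two ring lines showed reduced expression of chromosome 18 genes outside the deletion mapped in donor fibroblasts; secondary copy loss has not been excluded.” I consider such loss likelier than a configuration effect, although it is unproven. Run SNP arrays on DNA from the same passage 13 harvests, and suggest a ring effect only for genes confirmed at two copies.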